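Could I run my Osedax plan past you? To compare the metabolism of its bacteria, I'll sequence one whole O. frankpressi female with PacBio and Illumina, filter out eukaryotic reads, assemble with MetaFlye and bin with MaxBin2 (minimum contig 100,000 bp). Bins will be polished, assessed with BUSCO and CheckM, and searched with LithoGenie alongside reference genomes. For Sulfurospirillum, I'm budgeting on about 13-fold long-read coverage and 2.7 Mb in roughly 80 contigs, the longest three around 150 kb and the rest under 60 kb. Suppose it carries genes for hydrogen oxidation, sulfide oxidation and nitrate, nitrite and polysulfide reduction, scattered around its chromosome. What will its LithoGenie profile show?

Your contig lengths need setting against the binning cutoff. Only three exceed 100,000 bp, totalling about 450 kb, or 17% of the 2.7 Mb genome. The other 77 or so, averaging roughly 29 kb, will be excluded before binning. Polishing will not bring them back.

With scattered genes, each locus has about a one in six chance of surviving. For five independent loci, you would expect roughly one to remain, with about a 40% chance of none and almost no chance of all five. MaxBin2 also relies on single-copy markers, so those three contigs may not form their own bin at all.

Errors at 13-fold coverage could disrupt some gene calls, but Illumina polishing should fix most, making that minor beside losing 83% of the sequence.

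LithoGenie will therefore most likely show a nearly empty profile, with perhaps one or two of these functions, if you get a bin. Sulfurospirillum would look falsely limited beside the references, and CheckM and BUSCO should flag completeness of roughly 15–20%. Lower the minimum contig length to about 1,500–2,500 bp, rebin and check contamination. Also search the unbinned contigs before calling any pathway absent.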